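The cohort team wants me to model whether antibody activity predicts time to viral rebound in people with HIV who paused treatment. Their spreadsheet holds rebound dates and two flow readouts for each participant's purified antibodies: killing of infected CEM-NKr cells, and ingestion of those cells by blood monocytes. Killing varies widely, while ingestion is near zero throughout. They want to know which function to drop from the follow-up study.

I can't model those zeros yet. Monocytes may fail to engulf CEM-NKr even with active antibodies, probably because the cells are too large, whereas killing needs only contact. I'll request a repeat using smaller primary CD4+ T cells, for which 10–40% p24-positive is enough. The score will be the percentage of p24-positive monocytes lacking surface CD3, minus the irrelevant-antibody value. Labs' experiences are mixed, so we should check both targets together on a subset first. Until then, these data cannot justify dropping ingestion.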